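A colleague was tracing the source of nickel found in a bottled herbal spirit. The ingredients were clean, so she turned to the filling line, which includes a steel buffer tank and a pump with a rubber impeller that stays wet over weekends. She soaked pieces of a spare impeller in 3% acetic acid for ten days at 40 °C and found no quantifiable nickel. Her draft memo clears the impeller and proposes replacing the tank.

The impeller has been cleared too early. A rubber can yield practically no nickel to acetic acid and still shed a substantial amount into 50% ethanol. Her finding applies to acidic, watery products, whereas this line carries alcohol.

She should put fresh replicate pieces into each of those two liquids, allowing 2 mL per cm² with cut faces included, and keep them at 40 °C for ten days. Each liquid needs its own fully processed blanks and quantification limit, or nickel in the solvent could be blamed on the rubber. The impeller should be judged on whichever extract contains more. Lead deserves measuring too, because acid can understate its release by two orders of magnitude.

To see whether the part is a plausible source, she can multiply the higher concentration by the area-to-volume ratio in service and divide by the test's 0.5 cm²/mL. That is only a guide, because agreement with real drinks has not been established. Soaking another piece in spirit that has never passed through the line would check it before anyone buys a tank.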